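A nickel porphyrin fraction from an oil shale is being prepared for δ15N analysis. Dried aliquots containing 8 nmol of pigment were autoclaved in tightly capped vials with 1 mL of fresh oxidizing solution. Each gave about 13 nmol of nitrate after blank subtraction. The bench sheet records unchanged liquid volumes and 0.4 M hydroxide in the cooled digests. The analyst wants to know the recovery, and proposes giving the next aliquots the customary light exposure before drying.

Poor recovery from a persulfate digest can reflect the recipe when base is scarce. The acid comes from decomposition of the oxidant, which consumes two hydroxides per persulfate. For the usual oxidant strength, it follows that:

final hydroxide ≈ initial hydroxide − 2 × 0.05 M.

A reagent starting near 0.1 M thus ends with almost none, whereas one starting at 0.5 M retains about 0.4 M and converts pure vanadyl octaethylporphine almost fully without irradiation. These digests finished at 0.4 M, so they did not run short of base, and the ordinary reading of incomplete digestion stands.

Each pigment molecule can supply four nitrates, which gives:

recovery = 13/(4 × 8) ≈ 40%.

Complete conversion without irradiation has not been established for nickel complexes or natural extracts, and partial conversion may bias δ15N. The analyst should proceed as proposed. Expose fresh aliquots to ultraviolet light for six hours in a small volume of dichloromethane, dry them completely, and digest as before, with blanks treated identically. Recalculate recovery before trusting the isotope values.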